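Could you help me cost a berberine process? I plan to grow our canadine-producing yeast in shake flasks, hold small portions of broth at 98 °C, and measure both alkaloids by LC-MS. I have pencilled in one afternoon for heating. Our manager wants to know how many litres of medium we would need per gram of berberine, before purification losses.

An afternoon's heating could inflate your medium estimate about fourfold. Most canadine vanishes within 4 hours, but berberine keeps forming long afterwards, so allow about 36 hours.

Measure molar canadine (S0) and berberine (P0) before heating. Then follow berberine (P) in sealed replicates until samples many hours apart show no rise beyond replicate error. Calculate net yield as (P − P0)/S0. Use your own figure, since broths range from about a third to 80%. For litres per gram, convert the plateau berberine concentration to grams per litre of original broth and take its reciprocal.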